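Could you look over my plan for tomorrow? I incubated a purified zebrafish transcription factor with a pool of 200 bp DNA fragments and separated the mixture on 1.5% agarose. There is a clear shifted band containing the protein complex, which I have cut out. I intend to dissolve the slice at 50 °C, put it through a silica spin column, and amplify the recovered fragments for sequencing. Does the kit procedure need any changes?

Use the kit as written. Changes are needed when protein is what you want back from dissolved agarose. It apparently sticks on the silica, possibly through oxidative crosslinking during heating, so it needs about 1% thiol reductant added before melting. You are collecting the DNA, however, and losing the transcription factor costs you nothing. The chaotropic buffer will disrupt the complex, and the fragments should bind and elute normally. Dissolve the slice completely, load it, wash with the supplied buffer, spin dry, and elute in Tris or water for your PCR.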